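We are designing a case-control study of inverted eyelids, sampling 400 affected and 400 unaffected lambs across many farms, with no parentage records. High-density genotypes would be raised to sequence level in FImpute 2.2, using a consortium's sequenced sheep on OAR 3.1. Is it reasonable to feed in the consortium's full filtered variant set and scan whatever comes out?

FImpute 2.2 paired with OAR 3.1 is what catches my eye. That combination can crash on chromosome 10, which runs once 70–74 Mb is deleted.

Output elsewhere can be locally poor without any error message. Split the consortium animals five ways, strip each portion to array markers, and impute it from the other four. Correlate the recovered genotypes with the originals, averaging over variants in separate 1-Mb windows.

Delete that one segment, declare it unimputed, and scan everything else, marking eyelid associations as doubtful wherever window accuracy drops under approximately 0.7.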